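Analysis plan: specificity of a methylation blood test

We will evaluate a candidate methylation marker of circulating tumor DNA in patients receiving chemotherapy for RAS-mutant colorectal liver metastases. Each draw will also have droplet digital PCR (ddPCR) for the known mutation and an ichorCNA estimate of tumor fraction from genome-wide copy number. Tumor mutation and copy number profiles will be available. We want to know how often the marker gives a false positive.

Reference categories will be fixed before methylation results are opened. They cannot rest on ddPCR alone, because in this disease some ddPCR-negative draws score above 5% by ichorCNA. If these contain tumor DNA, as seems likely, correct methylation calls would be counted as errors.

1. We will establish ichorCNA's floor, since it levels off around 5% in some datasets but goes below 3% in many others. We will process healthy plasma withheld from the normalization panel together with known low-burden patient plasma, as healthy donors alone may understate it.
2. We will plot scores against positive ddPCR allele fractions and inspect fractions under 5% separately. Scores on a plateau will be unquantifiable. Without a plateau, no 5% cutoff will apply.
3. Negative draws well above the floor will be examined for the tumor's copy number pattern or another of its mutations. Matches will join the reference positives, and the remainder will be listed separately as unresolved.

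Even a zero score leaves room for tumor DNA. We will therefore report only agreement for draws undetected by both assays, and estimate the false-positive rate in cancer-free donors.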